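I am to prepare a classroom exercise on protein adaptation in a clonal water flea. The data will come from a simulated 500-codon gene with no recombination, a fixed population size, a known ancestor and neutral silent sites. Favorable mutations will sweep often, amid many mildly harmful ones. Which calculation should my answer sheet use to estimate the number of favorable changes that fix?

The usual McDonald–Kreitman approach uses variants at 15–75% derived frequency, but in such simulations it overcounts adaptation by including harmful mutations that sweeps haul to fixation. I need all unfixed variants at or above 15% instead. From those I get R, the number of amino-acid variants divided by one more than the number of silent variants. My estimate is amino-acid substitutions minus R times silent substitutions. This cuts the overcount, even if it does not always eliminate it, so the wider window goes on my answer sheet.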